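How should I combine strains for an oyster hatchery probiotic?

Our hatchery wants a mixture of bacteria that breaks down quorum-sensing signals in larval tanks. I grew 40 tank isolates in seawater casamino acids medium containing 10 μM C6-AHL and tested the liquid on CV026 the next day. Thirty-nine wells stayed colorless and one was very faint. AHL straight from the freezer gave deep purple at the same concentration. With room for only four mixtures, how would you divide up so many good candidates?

Best answer: Taking those wells at face value could fill your tanks with strains that do nothing to AHL. Seawater-based casamino acids and R2A media can eliminate the purple response at this dose even when sterile, so everything grown in them appears active. Nearly universal success is the warning sign, and your freezer control never spent a day in the medium.

Incubate AHL in uninoculated medium for the full period to see for yourself. Unless it still gives a strong halo, rescreen with **cells grown in your usual medium but exposed to AHL in phosphate-buffered saline (PBS)**. The mechanism is uncertain, so do not rely on adjusting the medium's pH.

First make sure that AHL in PBS alone still gives strong color after a full incubation. Grow the isolates for about a day, centrifuge 0.5 mL of each for 5 minutes at 7,000 × g, and draw off all the liquid. Rinse once in PBS, then suspend each pellet in 0.5 mL of 1× PBS with 10 μM C6-AHL. Include cell-free tubes with and without AHL. Shake everything overnight, for at most 24 hours, at 30°C and about 150 rpm. The pH must finish below 7.5, because alkalinity itself inactivates AHL.

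Spin again and put equal volumes of supernatant into 6 mm wells in LB agar topped with 5 mL of 0.7% agar containing a 1:100 dilution of overnight CV026. After 24 hours at 30°C, score diminished halos, provided the incubated AHL control is plainly purple.

Repeat the positives using cells heated to 100°C for 15 minutes. If they still remove the halo, suspect adsorption or heat-stable activity. Finally, extract with ethyl acetate and measure percent loss by LC-MS as 100 × (1 − sample signal / incubated control signal).

Build your mixtures from confirmed strains. You may miss some that secrete their enzymes or need more salt, and any saltier buffer must pass the same cell-free check.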